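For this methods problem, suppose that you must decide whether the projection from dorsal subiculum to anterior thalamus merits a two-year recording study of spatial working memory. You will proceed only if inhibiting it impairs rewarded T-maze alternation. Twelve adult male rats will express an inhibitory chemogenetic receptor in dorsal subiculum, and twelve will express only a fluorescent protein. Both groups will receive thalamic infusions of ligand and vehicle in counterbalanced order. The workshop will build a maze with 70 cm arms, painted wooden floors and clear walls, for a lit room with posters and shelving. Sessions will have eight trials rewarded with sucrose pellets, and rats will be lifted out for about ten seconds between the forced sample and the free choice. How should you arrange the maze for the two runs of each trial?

Why not leave the maze untouched between runs? That is customary, and the rats should alternate well. But a negative result will cancel this study, so I need good performance to depend on the spatial memory in question.

How else could a rat choose correctly? It could avoid its own scent or the floor it has just visited. Painted wood can carry odors and distinctive marks, and both will outlast ten seconds. Clear walls make the posters available without obliging the rat to use them. An inhibited rat might therefore lose its sense of place or direction and still score normally.

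Don't the controls cover that? They deal with ligand, infusion and order effects, but cannot expose a substitute strategy. Would wiping do? A hurried wipe may leave odor, and it certainly leaves the marks.

Could the rat simply reverse its last body turn? It might, though rats generally do this poorly when lifted out between runs. Starting from the opposite side would test it, but would also change the approach to the goals and could push controls toward chance. Local cues are my larger concern.

Can I make them useless while preserving the room geometry? Yes, with a rotatable cross of four identical arms, one blocked to form a T. After a quarter turn, neither choice arm is the sampled goal arm. One is the old stem, but its scent predicts nothing if it lies equally often on the rewarded side.

What would I build, then? I would order that cross and rotate it 90° between sample and choice on every trial, reblocking it so that the start and goals keep their room positions, and rewarding the unvisited location. I would balance rotation direction against the correct side and train to stable performance with rotation before any infusions. I expect controls to alternate well and inhibition to lower accuracy. I am only moderately sure of the deficit, but confident that its absence would mean more than on a stationary maze.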